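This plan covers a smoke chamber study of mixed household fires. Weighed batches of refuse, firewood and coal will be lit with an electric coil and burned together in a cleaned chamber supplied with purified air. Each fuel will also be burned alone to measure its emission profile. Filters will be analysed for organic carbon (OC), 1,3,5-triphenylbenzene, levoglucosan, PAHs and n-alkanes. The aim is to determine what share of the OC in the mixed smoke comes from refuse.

Standard practice fits only the major fuels, which can mislead in ambient air where natural gas or LPG is also burned. Such exhaust can contribute many PAHs with little OC, and omitting it can push the refuse estimate up despite the triphenylbenzene constraint. Here ignition is electric and the incoming air is purified, so no gas exhaust reaches the filters. We will therefore use the standard three-source chemical mass balance.

After blank subtraction, we will solve C_i = Σ_j F_ij S_j by uncertainty-weighted least squares, with C the marker concentration, F the marker-to-OC ratio from the single-fuel burns and S each fuel's OC. Fitted species will include triphenylbenzene, levoglucosan, PAHs and odd and even n-alkanes.

We will inspect collinearity, residuals, R² and χ², and identify influential species from the modified pseudo-inverse normalized matrix. Because fuels may burn differently when mixed, we will substitute flaming and smoldering profiles one at a time. Refuse OC will be reported as a fraction of measured OC, with the resulting range.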